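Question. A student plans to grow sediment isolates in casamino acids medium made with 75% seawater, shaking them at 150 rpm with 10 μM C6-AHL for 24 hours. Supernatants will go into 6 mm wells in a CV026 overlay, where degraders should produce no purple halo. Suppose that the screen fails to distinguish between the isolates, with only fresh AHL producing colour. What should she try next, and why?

Model answer. The screen defines a positive by what is missing. Such a design cannot separate removal by the specimen from suppression by its environment, and uniform positives point towards whatever the specimens have in common. Here they share a seawater medium that can abolish the CV026 response even when uninoculated, so she risks calling every isolate a degrader. Because the mechanism is unknown, adjusting the pH is not an assured cure.

She should still grow the isolates in that medium, but expose them to AHL in phosphate-buffered saline (PBS). Having confirmed that cell-free PBS preserves the halo, she should resuspend the washed pellet from 0.5 mL of culture in an equal volume of PBS with 10 μM AHL, and shake overnight at 30°C. Halo loss counts only if the final pH is below 7.5 and the identically incubated cell-free control is clearly purple.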